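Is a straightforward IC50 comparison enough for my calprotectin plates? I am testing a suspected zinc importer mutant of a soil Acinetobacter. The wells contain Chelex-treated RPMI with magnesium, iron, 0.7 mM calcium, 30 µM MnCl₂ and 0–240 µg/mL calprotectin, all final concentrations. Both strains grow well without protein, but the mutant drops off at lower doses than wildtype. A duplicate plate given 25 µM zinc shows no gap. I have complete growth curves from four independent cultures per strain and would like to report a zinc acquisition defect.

Yes, the ordinary comparison suits these data.

This assay can mislead when calprotectin exhausts manganese along with zinc. Wildtype then struggles too, which hides a mutant's disadvantage. Zinc rescue also becomes ambiguous, since excess zinc fills the site that would otherwise capture manganese. Your wells, however, contain 30 µM manganese. Your top dose is 240/24 = 10 µM heterodimer, and each binds one manganese ion. About 20 µM remains beyond its reach, so there is no reason to redesign the experiment.

Proceed as you intended.

1. Subtract the medium blanks and look through the raw curves for bubbles, clumping or unusual lags.
2. Choose one time point for both strains. Around 10–12 hours is reasonable if the untreated cultures have grown well by then.
3. Divide each reading by the reading for the same culture and medium without calprotectin.
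4. Fit a dose-response curve for each independent culture. Accept an IC50 only when the fit converges. If wildtype never falls to half its untreated growth, say that its IC50 exceeds 240 µg/mL and compare growth at the tested doses.
5. Where both strains have usable fits, compare log IC50 values and report the ratio with a confidence interval. Your sample size is four cultures per strain, regardless of the number of wells.
6. Show the zinc-supplemented curves alongside, and state the medium composition.

Greater sensitivity that disappears with zinc supports a zinc acquisition defect under these conditions. To tie it to the gene, complement the deletion. For independent confirmation, try roughly 10–25 µM TPEN in rich medium, with and without zinc.

Calprotectin results are not consistent across laboratories, so check that the pattern repeats in your hands, ideally with a fresh protein preparation. Your healthy untreated cultures already indicate that both strains tolerate the medium.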